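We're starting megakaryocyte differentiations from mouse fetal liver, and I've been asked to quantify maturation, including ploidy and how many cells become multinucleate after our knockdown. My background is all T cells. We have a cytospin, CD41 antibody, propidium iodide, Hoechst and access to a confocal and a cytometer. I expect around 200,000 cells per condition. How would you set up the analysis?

I'd measure ploidy by flow and multinucleation by confocal. Normal megakaryocytes have one lobulated polyploid nucleus, and flow can't distinguish that from several separate nuclei.

Harvest around days 3 to 5 in thrombopoietin, alongside a non-targeting control. Skip BSA gradient enrichment, which biases ploidy. These cells are much more fragile than T cells, so use wide-bore tips and spin at 100 to 200 g.

- For flow, stain 150,000 cells for CD41, fix in 0.5% PFA, permeabilise in cold 70% ethanol, then give 30 minutes in 50 µg/ml PI with 100 µg/ml RNase A. FITC tolerates ethanol well. Use a 100 µm filter, run slowly with PI on a log scale, and aim for 10,000 CD41-positive events. Report each class from 2N to 64N, anchoring 2N on CD41-negative cells. Keep scatter and singlet gates generous or you'll lose the biggest cells.
- For imaging, settle the remainder on poly-lysine, fix, and stain with CD41 and Hoechst. Take 0.5 µm z-steps and score 100 to 200 cells blind, calling nuclei separate only when no chromatin connects them. Cytospins suit quick morphology checks but squash lobes together.

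Use at least three independent differentiations. If you can buy one more antibody, get CD42d, because CD41 also marks immature cells.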